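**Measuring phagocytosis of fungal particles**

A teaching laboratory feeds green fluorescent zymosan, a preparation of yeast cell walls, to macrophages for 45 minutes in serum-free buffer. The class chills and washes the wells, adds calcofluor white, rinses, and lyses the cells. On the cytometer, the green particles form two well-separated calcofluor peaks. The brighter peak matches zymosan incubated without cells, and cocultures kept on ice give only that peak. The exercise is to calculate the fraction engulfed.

Zymosan is not alive, so it has no metabolism or germination for host cells to suppress. That matters because calcofluor exclusion fails when particles become dim without being engulfed. Living Aspergillus conidia on epithelial cells can do this, probably because arrested germination leaves less stainable wall, and serum weakens staining further. Cell-free controls then exaggerate uptake, which has to be measured by position in confocal z-stacks with a membrane label.

Here the wall was finished before the experiment began, and there is no serum. The wells kept on ice, where particles bind without entering, confirm that zymosan touching a macrophage stains normally. The class can therefore use the ordinary analysis.

1. Select single particles by their scatter and green fluorescence.
2. Place the calcofluor gate in the valley between the peaks.
3. Calculate percent engulfed as 100 × dim / (dim + bright).
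4. Average the replicate wells.

Report the answer as a percentage of cell-associated zymosan, since washing removed the loose particles.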